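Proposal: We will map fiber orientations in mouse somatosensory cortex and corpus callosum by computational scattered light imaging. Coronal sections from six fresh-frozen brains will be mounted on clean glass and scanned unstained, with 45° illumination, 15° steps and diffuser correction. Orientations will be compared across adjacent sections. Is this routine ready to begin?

Review: Seeking faint structures in unstained tissue with no wax around it gave me pause, because scattering relies on refractive index differences that processing can diminish. Paraffin-embedded brain is best scanned before dewaxing, probably for this reason. Xylene leaves its white matter measurable but its gray matter lost in noise, which staining only partly reverses.

That loss, however, occurs in tissue that has been infiltrated with wax and then stripped of it. These brains are fresh-frozen and undergo neither step, and such sections work without wax. I see no reason to add embedding or staining. Proceed as proposed, keeping exposure constant across angles and taking orientations from opposed peak pairs.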